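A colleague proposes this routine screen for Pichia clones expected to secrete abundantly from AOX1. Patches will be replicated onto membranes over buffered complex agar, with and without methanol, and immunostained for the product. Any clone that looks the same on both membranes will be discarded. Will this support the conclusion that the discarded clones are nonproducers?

No. A strong secretor can stain equally darkly at 0% and 1% added methanol, as happens with an albumin-secreting MutS strain, so this rule risks throwing away real producers.

Include an empty-vector strain on each membrane and judge the clones against it. Accept the methanol-free plate as a negative only after a clone proves no darker than empty vector on a sealed 0% plate incubated away from methanol. Retain clones that outstain empty vector, including those dark on both plates, and confirm them by Western blot of the supernatant.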